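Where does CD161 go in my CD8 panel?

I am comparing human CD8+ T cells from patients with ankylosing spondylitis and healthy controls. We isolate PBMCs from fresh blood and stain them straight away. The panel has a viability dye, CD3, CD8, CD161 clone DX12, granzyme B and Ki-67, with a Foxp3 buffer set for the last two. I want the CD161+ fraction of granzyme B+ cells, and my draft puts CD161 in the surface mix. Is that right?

Stain CD161 on the surface before fixation, just as you have drafted.

That order causes trouble after strong stimulation, such as 12 hours of PMA/ionomycin with transport inhibitors. Surface CD161 then falls, apparently through internalization, and adding DX12 after permeabilization recovers cells that would otherwise be missed. Your cells go directly from isolation to staining, so there is no stimulation step to cause that loss. Permeabilizing them later for other markers gives you no reason to move CD161.

Apply the viability dye, block Fc receptors, and stain CD3, CD8 and CD161 together. Wash, fix and permeabilize according to the kit instructions, and add the granzyme B and Ki-67 antibodies. Wash twice in permeabilization buffer and acquire. Place the CD161 gate with a fluorescence-minus-one control that has been through the same processing.

Among live, single CD3+ CD8+ cells, divide the number positive for both CD161 and granzyme B by the total positive for granzyme B. You can report that as ex vivo surface CD161 expression and compare your groups as usual.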